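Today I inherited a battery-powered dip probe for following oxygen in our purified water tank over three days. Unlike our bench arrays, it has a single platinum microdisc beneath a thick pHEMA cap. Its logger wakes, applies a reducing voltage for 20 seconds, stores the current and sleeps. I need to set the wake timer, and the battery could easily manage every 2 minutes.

The number of pulses is my real constraint. Even with time for oxygen to replenish, pulsing platinum under thick pHEMA can inflate the signal, perhaps by more than half daily at 2-minute spacing, versus a few percent hourly. Assuming 0.1% per pulse and accepting 4% drift, I get 40 pulses across 72 hours, so I will wake it every two hours. That rate is tentative and may differ for this probe. I will check it beforehand by running the full schedule in protein-free buffer at constant oxygen and temperature.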